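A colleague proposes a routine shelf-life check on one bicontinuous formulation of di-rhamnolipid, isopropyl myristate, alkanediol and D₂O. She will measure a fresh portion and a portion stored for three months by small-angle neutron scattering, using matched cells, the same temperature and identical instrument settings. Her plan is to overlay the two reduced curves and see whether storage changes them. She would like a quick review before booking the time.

The plan can go ahead as written. Caution is needed with this surfactant when a Porod model is used to turn the tail into film properties, since good fits give unusually low roughness and high area for the domain size. An overlay requires no model of the interface, so that issue does not arise. She should reduce both measurements identically, plot them with error bars and inspect their ratio across q. Differences beyond measurement repeatability indicate a change, while agreement means that none is detectable on these length scales. Approve the direct comparison.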